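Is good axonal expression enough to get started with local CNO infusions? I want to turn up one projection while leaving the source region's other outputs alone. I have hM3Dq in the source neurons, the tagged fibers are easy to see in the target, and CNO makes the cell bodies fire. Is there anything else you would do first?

Measure whether CNO raises or lowers transmission at those terminals. Somatic firing cannot tell you, because the same receptor can suppress release at the axon's far end. A drop of around a third is a reasonable expectation for rat ventromedial prefrontal synapses in basolateral amygdala slices. Support is limited and reports conflict, so your projection needs its own test.

Co-express channelrhodopsin for about six weeks, then cut target slices without the source somata. In picrotoxin at −70 mV, evoke submaximal EPSCs of roughly 100 pA with light pairs spaced by 50 ms, once every 30 seconds. Take five stable baseline minutes, apply 10 μM CNO, and average the closing five minutes. Run a two-sided test on 100 × (CNO − baseline)/baseline.

A smaller first EPSC with a larger second-to-first ratio suggests reduced release. Neither measure should shift in channelrhodopsin-only controls, and c-Fos is no substitute for either.

Start your activation experiment only if the EPSC increases. If it does not, validate an alternative such as optogenetic terminal stimulation.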